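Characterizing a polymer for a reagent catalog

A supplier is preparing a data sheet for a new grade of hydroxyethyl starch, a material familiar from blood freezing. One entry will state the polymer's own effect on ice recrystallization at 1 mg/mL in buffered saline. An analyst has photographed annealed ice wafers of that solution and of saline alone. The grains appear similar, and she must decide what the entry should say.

The standard test compares additive in buffer with buffer alone, and its weakness is that it can miss inhibition that appears only when cells are present. Anyone explaining the survival of frozen cells should therefore also compare additive plus cells with cells alone. This entry, however, describes the polymer's own activity in saline. Cells form no part of that claim, and the standard test measures exactly what is wanted.

For each solution, a 6 μL drop falls about 1.5 m onto a slide at −78 °C. The wafer is annealed for 20 minutes at −8 °C and viewed under polarized light. The sizes of the ten largest crystals per field are averaged to give G, with at least three independent replicates. The analyst then calculates G(polymer)/G(saline) and its confidence interval.

A ratio clearly below one indicates inhibition. If the interval is narrow and includes one, the entry should read, "No ice recrystallization inhibition was detected at 1 mg/mL in buffered saline." She adds the annealing conditions, and no further groups are needed.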